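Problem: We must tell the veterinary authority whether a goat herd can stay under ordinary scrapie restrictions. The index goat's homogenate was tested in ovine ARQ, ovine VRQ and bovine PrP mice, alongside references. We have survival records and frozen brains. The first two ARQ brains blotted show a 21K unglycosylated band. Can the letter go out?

Not yet. Goat BSE itself gives 21K in some recipients, and even lines sharing a PrP sequence can differ. Blot every positive brain separately. For each line, multiply the fraction positive by a score for the positives' mean survival: 1.00 under 200 days, then 0.83, 0.67, 0.50 and 0.33 for successive hundreds, and 0.17 from 600. A product lower in VRQ mice than in both other lines suggests BSE. Evidence is thin, so check against your references. Recommend scrapie restrictions only if this profile and the blots both support scrapie.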